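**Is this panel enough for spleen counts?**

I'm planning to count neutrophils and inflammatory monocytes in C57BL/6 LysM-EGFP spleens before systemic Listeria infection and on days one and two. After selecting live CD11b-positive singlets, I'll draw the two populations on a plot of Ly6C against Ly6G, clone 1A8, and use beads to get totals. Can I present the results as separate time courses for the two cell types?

Yes, that panel supports separate curves.

The trouble people run into with these mice comes from naming cells by how green they are. Splenic neutrophils sit above monocytes in EGFP before infection, but you can't pick them apart that way once systemic Listeria infection has taken hold. Anyone with only that signal should call them myelomonocytic cells. Your populations come from Ly6C and Ly6G, so reporter intensity never enters the assignment. You also have the appropriate clone, as 1A8 recognises Ly6G whereas RB6-8C5 stains both subsets.

Just follow a standard counting workflow.

1. Dissociate each spleen, lyse the red cells and resuspend in a known volume. Note what fraction of the whole spleen goes into the staining tube.
2. Stain with your viability dye, block Fc receptors and add the three antibodies. Handle every time point alike.
3. Prepare single-colour compensation controls. Include unstained reporter cells, because EGFP can spill into neighbouring detectors even when you aren't gating on it.
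4. Add a known number of beads after the final wash, and mix well just before acquisition.
5. Exclude debris, doublets and dead cells, then select CD11b-positive events. Count the Ly6G-positive, Ly6C-intermediate population as neutrophils and the Ly6G-negative, Ly6C-high population as inflammatory monocytes.
6. For each population, calculate cells per spleen as (cell events ÷ bead events) × beads added ÷ fraction of spleen stained.
7. Plot the totals for individual mice at each time. Totals are more useful here than percentages, since an influx of one population can lower the other's percentage without changing its number.

There is no green threshold to validate in this design and no reason to merge the populations. Go ahead with one time course labelled neutrophils and another labelled inflammatory monocytes.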